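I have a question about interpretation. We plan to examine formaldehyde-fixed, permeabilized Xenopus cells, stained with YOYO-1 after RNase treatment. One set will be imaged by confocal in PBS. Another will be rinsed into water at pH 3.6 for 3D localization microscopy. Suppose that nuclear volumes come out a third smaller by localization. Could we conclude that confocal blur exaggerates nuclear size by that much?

Best answer: Your comparison changes the instrument, but it also puts one set of specimens through a sudden change of solution. Fixed samples can physically change size when treated that way, so a discrepancy needn't be optical.

The acid rinse is the suspect. Within ten minutes, it reduces the volume of formaldehyde-fixed human nuclei by some 40%, although water might be expected to swell them. The reason isn't known, and that estimate comes from just one line. Frog nuclei may differ, but contraction could account for your whole difference, and you would be blaming the confocal wrongly.

To find out, image the same nuclei on the confocal before and after the rinse. For the real comparison, approach the low pH over hours, which leaves human nuclei much less distorted and gives better localization data. Mount in fresh PBS with 0.5 mg/ml glucose oxidase, 40 µg/ml catalase and 10% glucose, seal, and wait three to five hours for a duplicate to near pH 3.7. Repeat the paired confocal check on this preparation before attributing any remaining gap to optics.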